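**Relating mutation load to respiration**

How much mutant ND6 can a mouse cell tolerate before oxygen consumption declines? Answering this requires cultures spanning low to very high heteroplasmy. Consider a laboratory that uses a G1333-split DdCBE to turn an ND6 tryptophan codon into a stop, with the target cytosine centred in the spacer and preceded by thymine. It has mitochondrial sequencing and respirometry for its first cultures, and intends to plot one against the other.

A hasty curve could miss the threshold because editing never rose high enough, or misplace it because unrelated mutations also impaired respiration.

Reaching high loads depends on orientation, since the placement of the deaminase halves influences which strand is edited. Attach G1333-C to the TALE recognizing the strand opposite the target cytosine, and G1333-N to the other. Tryptophan conversion edits the noncoding strand. ND6 is the one mouse mitochondrial protein gene whose coding sequence is on the heavy strand, so its target is on the light strand. G1333-C therefore belongs on the heavy-strand TALE. This default has limited testing, so compare the reciprocal in sorted cells after a week.

Next, divide the mean cytosine-to-thymine frequency at non-target mitochondrial positions by the untreated value. If the ratio is well above one, reduce expression with a hammerhead ribozyme before the polyadenylation signal, a T2A link between monomers, or both. This can restore roughly background levels. Remeasure target editing, then use successive rounds to build the series for respirometry.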